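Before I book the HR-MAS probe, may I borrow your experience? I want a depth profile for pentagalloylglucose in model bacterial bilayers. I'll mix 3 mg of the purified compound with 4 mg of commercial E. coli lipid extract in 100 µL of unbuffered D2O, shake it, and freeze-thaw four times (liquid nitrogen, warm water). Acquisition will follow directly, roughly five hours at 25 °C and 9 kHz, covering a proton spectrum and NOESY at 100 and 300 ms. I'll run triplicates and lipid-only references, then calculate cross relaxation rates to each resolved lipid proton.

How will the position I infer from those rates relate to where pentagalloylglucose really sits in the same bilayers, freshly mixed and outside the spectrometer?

Let's imagine our depth comes out wrong despite matching triplicates and clean lipid references. What could both miss? One candidate is ester hydrolysis, which would leave us locating gallic acid and smaller galloylglucoses in every sample. To shift the profile, though, those products would have to supply a sizeable share of the bound aromatic signal. We have five hours near room temperature, no added base and a solvent-extracted lipid unlikely to carry active esterase, so we'd roughly expect a few percent loss at most. Free gallic acid would also contribute little NOE.

Next, could magnetization reach lipid protons that the compound never touches? Spin diffusion can broaden the profile, particularly at 300 ms, but motion in fluid bilayers makes that relay inefficient. It is unlikely to move the maximum, and we can favour the 100 ms rates if the two disagree.

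Finally, spinning compacts the membranes and warms them by roughly a few degrees. With this much water, they should remain hydrated and fluid.

So we should recover essentially the position that pentagalloylglucose occupies in the same freshly mixed bilayers. We'll read the rates as a broad distribution of galloyl contacts at this loading, roughly one molecule per two lipids. Let's book the probe.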